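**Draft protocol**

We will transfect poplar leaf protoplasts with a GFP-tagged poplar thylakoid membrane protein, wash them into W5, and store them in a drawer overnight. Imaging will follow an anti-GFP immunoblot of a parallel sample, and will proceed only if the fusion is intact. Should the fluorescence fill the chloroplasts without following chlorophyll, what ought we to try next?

**Comments**

Cleaved GFP would be most people's first suspect, but your blot covers that. What remains unverified is carriage to the final compartment, which can fail even for an intact product. Cas13 guide RNAs, for instance, can be made successfully yet look ineffective because they stay in the nucleus while their targets are outside it.

Your fusion might likewise be waiting in the stroma, leading you to abandon a good construct. Arabidopsis SCY1 waits there in dark protoplasts and reaches thylakoids in light, probably helped by a stronger proton motive force. Check whether your protein does too before recloning.

1. Illuminate the remaining cells for five hours and image again. Evidence for this rescue is thin, so continue even if it fails.
2. Split a fresh transfection between growth light and darkness for 12 hours at 22 °C, during the donor plants' day.
3. Run a stromal marker under both conditions.
4. If light brings the fusion onto chlorophyll while the marker stays distinct, adopt illuminated incubation.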